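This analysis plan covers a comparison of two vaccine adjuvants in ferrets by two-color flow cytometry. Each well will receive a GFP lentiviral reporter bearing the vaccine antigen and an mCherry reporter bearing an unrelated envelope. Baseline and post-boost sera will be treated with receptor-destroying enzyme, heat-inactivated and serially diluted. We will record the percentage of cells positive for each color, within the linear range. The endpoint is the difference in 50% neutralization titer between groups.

Most analysts would put VSV-G on the mCherry virus and fit the green-to-red ratio. However, ferret sera can inhibit VSV-G even after these treatments. A shrinking red denominator would inflate apparent infectivity and could lower titers, whatever instrument counts the cells.

Our provisional reference will therefore be RdPro, derived from RD114. Its reported insensitivity to ferret serum rests on little evidence, so qualification will precede the main analysis.

Both envelopes will be tested with several baseline and post-boost sera under final assay conditions, including the highest serum concentration. For each color independently, infectivity will equal 100 × (percent positive with serum − uninfected background) / (percent positive without serum − uninfected background). A reference will qualify if it remains near 100% without a concentration trend, with tolerance set by no-serum replicate variation. Acceptance criteria will then be fixed, and revisited if serum source or processing changes.

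If both references decline, we will investigate cytotoxicity and general inhibition. If only an inhibited VSV-G is available, GFP will be normalized to no-serum wells, with paired baseline sera establishing specificity.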